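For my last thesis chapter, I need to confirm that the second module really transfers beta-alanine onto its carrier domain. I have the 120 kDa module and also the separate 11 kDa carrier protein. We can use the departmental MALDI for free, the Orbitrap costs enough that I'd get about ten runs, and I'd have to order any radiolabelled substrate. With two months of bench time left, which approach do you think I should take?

I'd use the free MALDI on the 11 kDa carrier protein, then confirm with a few Orbitrap runs. Beta-alanine adds 71 Da, which is easy to see at 11 kDa but beyond MALDI at 120 kDa. I wouldn't order radiolabel yet.

First convert the carrier to its holo form with Sfp and CoA, checking for the 340 Da gain. Then incubate 50 µM carrier with 2 to 5 µM module, 5 mM ATP, 10 mM magnesium chloride and 2 mM beta-alanine in HEPES at pH 7.5 and 25 °C. Sample at 10, 30 and 90 minutes, with controls lacking ATP, substrate or module. Avoid DTT, acidify promptly to preserve the thioester, desalt on a C4 tip, and run in linear mode with sinapinic acid. Occasionally a module attaches several residues when substrate is in excess, so if you see multiples of 71 Da, cut beta-alanine and ATP to about 100 µM each (two equivalents per carrier) to favour single loading.

Spend two Orbitrap runs on your best sample and its no-ATP control. Phosphopantetheine ejection should shift from m/z 261.1 to 332.2, placing the substrate on the arm. Alanine has the same mass, so that no-substrate control matters.

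Transfer to a separate carrier can be slow, and apo module helps because its own carrier can't be loaded. If you see nothing within two weeks, or need to show transfer within the module, load holo module, digest briefly with trypsin and use the Orbitrap. Check radiolabel delivery times now, keeping carbon-14 beta-alanine with SDS-PAGE autoradiography as your fallback.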